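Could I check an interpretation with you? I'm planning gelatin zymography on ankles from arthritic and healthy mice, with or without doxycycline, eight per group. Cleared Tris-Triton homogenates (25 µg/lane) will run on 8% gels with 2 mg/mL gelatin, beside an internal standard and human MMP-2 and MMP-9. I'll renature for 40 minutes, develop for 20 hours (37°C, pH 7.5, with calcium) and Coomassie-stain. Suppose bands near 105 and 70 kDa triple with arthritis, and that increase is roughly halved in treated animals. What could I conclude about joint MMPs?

We can first put names to the bands. Mouse pro-MMP-9 runs near 105 kDa, above its 92 kDa human counterpart, so that offset from our standard is expected. The band near 70 kDa fits MMP-2, probably its proform.

Could other proteases in our crude extract be clearing the gelatin? To mislead us, they would have to survive SDS, refold, work at pH 7.5 and supply much of the clearing at these two positions. Cysteine cathepsins favour acid conditions and, like neutrophil elastase, are much smaller. Plasmin can run nearer, but is unlikely to reproduce this characteristic pair. A companion gel developed with EDTA would confirm metal dependence, though misidentification is unlikely.

Now let's follow what the gel measures. Electrophoresis separates the enzymes from TIMPs and doxycycline, while SDS treatment and refolding let latent proforms digest gelatin. Clearing therefore tracks how much enzyme we extracted, and any direct inhibition by the drug in the joint is lost.

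Provided the bands are within the linear range, we can conclude that arthritis raises extractable joint MMP-9 and MMP-2 about threefold per unit protein, and that doxycycline reduces this to about twice healthy levels. That could reflect lower production or fewer infiltrating cells. We should report it as reduced gelatinase levels by zymography, which leaves net activity in the living joint unmeasured.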